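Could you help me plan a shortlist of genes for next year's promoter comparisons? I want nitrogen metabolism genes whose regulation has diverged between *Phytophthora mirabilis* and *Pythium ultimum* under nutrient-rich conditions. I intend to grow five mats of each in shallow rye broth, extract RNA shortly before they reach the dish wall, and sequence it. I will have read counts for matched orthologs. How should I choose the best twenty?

Change the harvest first, because the shortlist depends on it. Both species remove nearly all the free amino acids from shallow rye broth by 80% coverage while still gaining biomass. Your counts would describe depleted cultures, and you could spend next year on differences that are absent in rich conditions.

1. Pour one batch of broth about 3 mm deep, reserving some uninoculated, and start each dish from one plug. Set up spares.
2. Pilot a harvest near 20% coverage, when about half the amino acids remain. Allow roughly one day for *Py. ultimum* and three for *Ph. mirabilis*.
3. Freeze each mat and save its broth, since plug vigor shifts the timing. Remove protein with sulfosalicylic acid and run the spent and reserved broths on an amino acid analyzer.
4. Reject overly depleted cultures before sequencing. Try 40–70% remaining as a provisional window, with similar levels in both species, and report the concentrations.

Then test the orthologs for differential expression, and choose twenty with large differences that are consistent across the accepted replicates.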